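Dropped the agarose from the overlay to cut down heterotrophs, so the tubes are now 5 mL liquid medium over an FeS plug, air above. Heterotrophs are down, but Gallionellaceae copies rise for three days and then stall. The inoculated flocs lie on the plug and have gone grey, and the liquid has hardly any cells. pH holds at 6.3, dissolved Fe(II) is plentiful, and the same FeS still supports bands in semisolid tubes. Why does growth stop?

Most likely the cells are starved of oxygen. Without agarose, they sink with the flocs onto the FeS, where oxygen is nearly zero. The grey colour suggests their iron oxides are being reduced or sulfidized.

- Give them an FeS-free shelf to land on. Set 1 to 2 mL of medium with 0.5% agarose as a base, then tilt the tube 45° and set 0.5 to 0.8 mL of FeS agarose on one side. Add 4 mL of liquid, keeping air above.
- Run unchanged tubes alongside. Orange flocs and copies rising past day three would point to position. If possible, check shelf oxygen and Fe(II) against your site's. Very shallow liquid or a mesh support also tests position.
- If they still stall, sulfide from the plug may be inhibiting them, so try iron carbonate or zero-valent iron.
- As a fallback, use shallow liquid without a plug under about 1% oxygen, with CO2 to hold the pH and daily additions of 100 to 200 µM ferrous chloride.

Restart from a healthy semisolid band.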